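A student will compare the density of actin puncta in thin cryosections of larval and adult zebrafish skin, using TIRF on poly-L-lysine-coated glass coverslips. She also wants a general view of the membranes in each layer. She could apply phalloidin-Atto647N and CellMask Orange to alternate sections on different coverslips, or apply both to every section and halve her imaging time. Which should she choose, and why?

Model answer. The faster option mixes two labels while counting small objects next to a surface. Mixing can create signal that a label would not give by itself, and an evanescent field favours whatever lies on the support, whether or not it belongs to the specimen. Any deposits of actin label would be scored as puncta. Densities would then be overestimated, and an apparent age difference might reflect the staining.

There is a specific reason for suspicion. On waveguide chips, sections given phalloidin and CellMask acquire dense bright spots, whereas those given only phalloidin do not. Both Atto647N and Atto565 conjugates are affected, which implicates the pairing and not one sticky fluorophore. The mechanism is unknown, and the spots have not been shown on glass, so she cannot assume either outcome.

She should choose alternate sections, because a general view of the layers needs no fine colocalization. Each coverslip gets either phalloidin at about 1:100 or CellMask at 1:2,000 for 15 minutes, with a nuclear stain for matching. Membrane dyes also bind waveguides, where an initial bleach lowers the background, so she should inspect the bare glass for similar haze. Before adopting the faster scheme, she would need to compare it with phalloidin alone under identical settings and find no added spots.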